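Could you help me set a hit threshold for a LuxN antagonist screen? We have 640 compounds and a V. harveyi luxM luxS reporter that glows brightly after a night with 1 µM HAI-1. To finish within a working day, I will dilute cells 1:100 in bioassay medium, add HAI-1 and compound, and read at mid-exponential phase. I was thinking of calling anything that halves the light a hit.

Your overnight glow may arise from HAI-1 plus the CAI-1 that these cells accumulate. Early on, unoccupied receptors keep light repressed, so expect HAI-1 alone to give about a thousandth of the AI-2 response, leaving almost nothing to inhibit.

Pilot vehicle, 0.1 µM HAI-1, 0.25 µM AI-2 and both, reading early and late, because labs disagree and CAI-1's role is unproven. HAI-1 should roughly double the AI-2 light. If so, screen the mixture and set your threshold on that increment, since even complete HAI-1 blockade would only halve total light.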